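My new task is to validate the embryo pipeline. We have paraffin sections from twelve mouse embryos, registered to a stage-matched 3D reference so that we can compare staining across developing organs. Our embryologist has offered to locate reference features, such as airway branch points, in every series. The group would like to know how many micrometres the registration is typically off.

I'll ask her to mark an artificial embryo series as well as the real ones, and put that series through the pipeline too. Otherwise, every distance mixes her mistakes with the software's, and hers could be several times larger. If she always picks a branch point two sections late, repeat sessions will agree and still be wrong.

She can start with about twenty well-spread reference landmarks. I'll slice the reference obliquely at our spacing, jitter each slice's position and rotation, add warps from our real registrations and change the contrast. Keeping every transform gives me the true section-to-reference mapping, G. Our usual settings, including the cutting-angle search, give the estimate, T. She gets the unregistered slices without hints.

Calling a landmark a, its true slice position s and her mark h, I'll tabulate |G(h) − a| for her, |T(s) − G(s)| for the software and |T(h) − a| for both, all in 3D and in micrometres. The real embryos go alongside, labelled as combined error. I won't subtract her error, because the conditions differ and the difference is noisy.

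Evidence on how much annotators usually contribute is thin, so I need our own measurement. The software's score will be optimistic, since these slices share the reference's anatomy and have no tears.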